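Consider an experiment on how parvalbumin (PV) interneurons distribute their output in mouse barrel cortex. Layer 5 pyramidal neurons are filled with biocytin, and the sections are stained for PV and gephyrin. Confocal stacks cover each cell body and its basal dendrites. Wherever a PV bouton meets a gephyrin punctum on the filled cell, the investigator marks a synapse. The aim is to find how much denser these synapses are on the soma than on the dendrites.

Such counts arise through two events: a synapse forms, and its marker is detected. Gephyrin is undetectable at a fifth to a third of somatic PV synapses but only about a tenth of dendritic ones. With missed fractions s and d, respectively,

observed soma/dendrite ratio = true ratio × (1 − s)/(1 − d).

The ratio therefore falls roughly 10–25% short.

Stain instead for PV, synapsin and GABA-A receptor α1. Accept a PV bouton that touches the filled cell, contains synapsin, and lies within 0.15 µm, edge to edge in 3D, of a receptor puncta on that cell's surface. Lack of gephyrin never disqualifies it. Set thresholds against background, vary them, and report total and receptor-confirmed contacts per cell and compartment.

The completeness of α1 labeling is unmeasured, and the gephyrin estimates rest on few animals. Measure detection separately on somata and dendrites, using synapses identified independently, ideally by electron microscopy. Subtract chance appositions, estimated by shifting the receptor channel, and divide each count by its own compartment's detection rate.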